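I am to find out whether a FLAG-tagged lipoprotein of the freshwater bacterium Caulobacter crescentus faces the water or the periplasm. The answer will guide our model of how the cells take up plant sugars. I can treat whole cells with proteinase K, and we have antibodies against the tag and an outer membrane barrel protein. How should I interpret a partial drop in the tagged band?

Most people would check that the barrel protein survives and call the drop exposure. Yet in E. coli expressing nanobody-autotransporter fusions, OmpA can survive a digest that removes nearly half of periplasmic SurA. Caulobacter may or may not do likewise, so I will start by checking.

I will pick a soluble periplasmic protein that is digestible in lysates and measure it with FLAG in paired mock and digested samples, stopped with PMSF. I will draw the lipoprotein facing outward only if its fractional loss is distinctly greater and unpermeabilized cells stain.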